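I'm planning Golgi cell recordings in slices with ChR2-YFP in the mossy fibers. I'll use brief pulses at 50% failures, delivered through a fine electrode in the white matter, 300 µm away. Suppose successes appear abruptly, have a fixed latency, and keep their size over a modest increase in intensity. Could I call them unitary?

Threshold stimulation can mislead when it acts directly on the release site, because a marginal push may produce only partial output. Brief, weak light on a ChR2 terminal can evoke late, miniature-sized currents, probably by depolarizing it slowly. Labs report mixed results, so anyone stimulating that way should check for an amplitude plateau.

Your stimulus, however, is electrical and distant. The axon either fails or sends a fully formed spike into a resting terminal, and the opsin contributes nothing to triggering it.

So yes, that result would support a single-fiber response by the usual criteria. Keep your 50% setting, average the successes, and report their mean as the unitary amplitude.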